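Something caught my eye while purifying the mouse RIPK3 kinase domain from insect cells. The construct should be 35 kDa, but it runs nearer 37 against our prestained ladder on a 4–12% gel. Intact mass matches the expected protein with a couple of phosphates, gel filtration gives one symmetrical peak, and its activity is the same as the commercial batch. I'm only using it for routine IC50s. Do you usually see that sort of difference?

Yes, that is entirely normal. A 2 kDa difference is about 6%, within the usual accuracy of SDS-PAGE. Prestained markers are only approximate, and their apparent sizes change with the gel and running buffer. Phosphorylation can also slow a band slightly, and a couple of phosphates is unsurprising for an active kinase from insect cells.

Intact mass is the measurement to trust, and with a symmetrical gel filtration peak and activity matching the commercial batch, you have all you need for routine IC50s. Note 37 kDa as its usual position for future preps, freeze single-use aliquots at −80 °C, and go ahead with the assays.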